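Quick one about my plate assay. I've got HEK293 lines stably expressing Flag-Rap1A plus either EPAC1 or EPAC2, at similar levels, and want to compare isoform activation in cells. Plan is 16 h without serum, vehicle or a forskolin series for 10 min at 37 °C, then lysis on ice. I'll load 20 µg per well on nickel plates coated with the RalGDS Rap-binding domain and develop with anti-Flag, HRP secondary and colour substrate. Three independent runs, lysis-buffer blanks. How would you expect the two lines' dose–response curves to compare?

Let's follow the signal: forskolin raises cAMP, EPAC loads Rap1A with GTP, and the plate captures that active form. Both lines share the host background and detection tag, and both full-length isoforms respond to broadly similar cAMP concentrations.

We should ask whether protein kinase A spoils the comparison, since forskolin activates it too. It can phosphorylate Rap1 and influence its regulators, and a shared contribution would make the curves look more alike rather than cancel. But to dominate, it would have to rival an overexpressed exchange factor acting directly on Rap1 over ten minutes. That is unlikely, and a line expressing only Flag-Rap1A would measure this contribution together with that of endogenous EPAC.

We also have a blank that lacks lysate, so it leaves in any nonspecific sticking of Flag-Rap1A. With similar expression and equal loading, that should be a similar offset in both lines, which barely affects the midpoints. Basal activity may differ, though, so dividing by vehicle could make equal increases look unequal. We can avoid that by plotting blank-subtracted signals and fitting each baseline separately.

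So we should expect two rising, saturating curves with broadly similar midpoints, roughly in the low micromolar forskolin range or somewhat below, and no large isoform separation. The assay is suitable for that comparison. Any modest difference in baseline or plateau describes Rap1 activation in these particular lines, where localisation and residual expression differences also count, and would not by itself establish different intrinsic cAMP affinities.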